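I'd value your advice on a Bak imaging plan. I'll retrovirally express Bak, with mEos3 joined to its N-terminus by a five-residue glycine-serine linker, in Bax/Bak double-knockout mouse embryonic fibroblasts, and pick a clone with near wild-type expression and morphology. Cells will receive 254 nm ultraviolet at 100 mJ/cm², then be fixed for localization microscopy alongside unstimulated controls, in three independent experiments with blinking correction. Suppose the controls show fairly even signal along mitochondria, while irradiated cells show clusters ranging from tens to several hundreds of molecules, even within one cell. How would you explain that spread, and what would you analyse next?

I start from what the microscope records, which is flashes from photoconverted mEos3. One molecule can blink several times and others never become visible, so I wonder whether counting alone could create the spread. Residual blinking might turn one molecule into a few, but hardly into hundreds, and missing roughly half the molecules would lower counts without spreading identical clusters over a tenfold range. If Bak never assembled, I would expect irradiated cells to resemble the controls, which share the same fluorophore and fixation. Their even signal argues for real clustering.

Next I ask whether the tag leaves Bak functional. Its membrane anchor is at the C-terminus, away from the fusion, and the controls show mitochondrial targeting. Stimulus-dependent clustering at near wild-type expression, without endogenous Bax or Bak, is hard to reconcile with an inert protein. Cytochrome c staining against the parental knockout would confirm permeabilization, but I see little reason to expect failure.

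I also consider whether mitochondrial fragmentation or overlapping structures could mimic large clusters. Projection might merge two or three neighbours, and defocus could reduce some counts, but these should mainly affect the tails. Variation within a single cell also cannot come from differences in expression between cells.

I would therefore read the spread as real heterogeneity in Bak assemblies, consistent with activated dimers joining clusters of no fixed stoichiometry, whose sizes depend on nucleation time and local Bak supply. Next I would measure each cluster's corrected count, area and shape, and plot count against area. Proportional scaling would suggest growth at constant packing density, whereas rising density would suggest compaction. I would then compare distributions per cell and across times after irradiation, treating counts as estimates of detectable molecules and not assuming that each cluster is one pore.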